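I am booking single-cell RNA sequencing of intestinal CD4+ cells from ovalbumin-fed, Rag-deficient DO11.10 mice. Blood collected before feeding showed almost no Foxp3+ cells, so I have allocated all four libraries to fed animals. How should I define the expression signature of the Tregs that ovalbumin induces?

Reserve libraries for untreated mice, matching intestinal segment and base diet, and tag each animal separately. Even without ovalbumin, their gut Foxp3+ percentage can surpass wild type, despite essentially no thymic and few splenic Tregs. Your signature could otherwise describe cells already present.

Compare Treg abundance and expression between groups, treating mice as replicates. Repeat the baseline for any new tissue or diet, since both affect it. Do not label clusters thymic from Helios, Neuropilin-1 or follow-up demethylation, which background cells can share. Reports conflict, so check untreated gut by cytometry before sequencing.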